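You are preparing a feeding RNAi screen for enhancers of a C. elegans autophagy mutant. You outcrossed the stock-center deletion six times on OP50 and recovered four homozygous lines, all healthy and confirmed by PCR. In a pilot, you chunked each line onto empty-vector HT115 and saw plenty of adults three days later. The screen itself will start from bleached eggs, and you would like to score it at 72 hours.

Question 1. Does the pilot justify that scoring time?

It does not. Chunking brings along older worms and OP50, and just 1% OP50 can mask a growth defect. A background mutation can be almost undetectable on OP50 yet roughly double development time on pure HT115 without any knockdown, as the copper-importer mutation in RB2355 does. How many other stocks behave this way is unknown.

Question 2. Why are six outcrosses and PCR insufficient?

PCR follows only the intended deletion. Another mutation at recombination fraction r persists through n selected meioses with probability (1 − r)^n. At 5 cM, that is about three chances in four after six rounds.

Question 3. What should you do before screening?

Compare all four lines with wild type and an independent null, ideally made by CRISPR. Put bleached eggs on pure empty-vector HT115 and on OP50, and time three replicates of over 50 animals to mid-L4, allowing at least five days. Choose a line that matches the independent null, and then set the scoring time. If all four lag behind it, suspect linkage and consider screening with the new allele.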